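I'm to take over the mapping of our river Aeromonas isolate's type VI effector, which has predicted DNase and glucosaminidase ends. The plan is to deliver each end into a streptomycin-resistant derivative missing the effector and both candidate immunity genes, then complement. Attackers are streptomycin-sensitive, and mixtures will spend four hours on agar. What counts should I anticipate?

Attacker colonies inflating the counts would be the first worry, but streptomycin selection removes them. What I haven't justified is using the producer as my only indicator of harm. Removing one safeguard doesn't show that a cell can be hurt, and an indicator that can't be hurt makes activity look like inactivity.

If the glucosaminidase counts match the empty vector, then, I could wrongly discard both that end and its immunity gene. I can't predict whether they will. The direct precedent is one effector, cause unknown.

Since kin without immunity may survive a working domain that reaches them, I'll map in E. coli as well. First I'll test its susceptibility to each domain, giving the glucosaminidase a periplasmic signal peptide. I'll strip the attacker of its native antibacterial effectors, confirm that Hcp is still secreted and killing is gone, and add back each truncation. Both species will get an empty vector, each immunity gene and both, and I'll assign pairs by gene-specific rescue in whichever species dies.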